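A sensor built from a short DNA strand can respond at one temperature yet fall silent at another, although the strand still binds its target. Temperature probably changes how it folds before binding. Screening several strands at one temperature can therefore eliminate a good one.

Any fixed test condition may handicap particular candidates. Apply this to the following exercise.

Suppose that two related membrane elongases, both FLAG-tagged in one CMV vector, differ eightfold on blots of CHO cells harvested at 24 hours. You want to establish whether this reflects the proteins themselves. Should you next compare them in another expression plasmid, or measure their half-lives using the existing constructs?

To solve this, notice that both candidates face only one condition, which may underrate the less suited. The vector stands for temperature, and the faint elongase for the silent strand. Measuring half-lives could mean seeking a protein defect that does not exist. Unlike temperature, though, vectors offer no scale to sweep, so you must try a different construct.

Choose the other plasmid. One backbone can limit related sequences very unequally, possibly through its 5′ untranslated region, although evidence is sparse. Select a vector differing in that region and transfer both sequences, keeping tags and Kozak sequences fixed. Blot all four combinations together within the quantifiable range. Study half-lives only if a substantial gap remains.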